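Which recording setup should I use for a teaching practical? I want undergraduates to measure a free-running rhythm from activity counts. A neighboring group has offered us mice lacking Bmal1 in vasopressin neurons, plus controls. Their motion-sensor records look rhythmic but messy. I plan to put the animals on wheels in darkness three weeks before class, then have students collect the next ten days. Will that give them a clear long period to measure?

Probably not. These mutants usually retain a faint home-cage rhythm, yet most stop running rhythmically some 10–20 days into darkness. Your students would arrive after the pattern had gone, so don't count on wheels to tidy it up.

Keep the motion sensors and log from the first dark day. Have students run separate periodograms on the first and last ten days for each device, since pooling everything lets early cycles conceal a later collapse. Not every lab sees the same outcome, so try a month-long pilot with controls before writing the worksheet.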